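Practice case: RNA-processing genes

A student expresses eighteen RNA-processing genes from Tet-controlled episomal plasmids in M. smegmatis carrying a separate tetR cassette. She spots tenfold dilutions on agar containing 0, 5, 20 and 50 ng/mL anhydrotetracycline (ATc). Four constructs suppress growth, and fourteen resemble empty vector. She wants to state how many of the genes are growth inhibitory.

**1. What could the quick answer of "four" get wrong?**

It could omit real inhibitors. Induced cells can make less protein than cells lacking TetR, falling short of the amount that blocks growth. That gap can persist with additional ATc or reduced repressor.

**2. Which experiment should she add?**

She should electroporate equal quantities of all eighteen plasmids into one TetR-free cell batch, with empty-vector, known-inhibitor and no-DNA controls. After selective plating, she divides each construct's colonies per microgram by the empty vector's. Normal yields from the same DNA in uninduced TetR cells exclude bad preparations. She then repeats independently.

**3. Suppose two of the fourteen consistently give ratios of 0.0005 and 0.2. How are they classified?**

The first is inhibitory, revealed only by constitutive expression, although killing and arrest remain indistinguishable. The second is non-inhibitory at the expression achieved, provided its colonies grow normally and retain an intact promoter and insert. A starting cutoff of 0.01 separates them, but it has limited support and needs checking against her replicate variation.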